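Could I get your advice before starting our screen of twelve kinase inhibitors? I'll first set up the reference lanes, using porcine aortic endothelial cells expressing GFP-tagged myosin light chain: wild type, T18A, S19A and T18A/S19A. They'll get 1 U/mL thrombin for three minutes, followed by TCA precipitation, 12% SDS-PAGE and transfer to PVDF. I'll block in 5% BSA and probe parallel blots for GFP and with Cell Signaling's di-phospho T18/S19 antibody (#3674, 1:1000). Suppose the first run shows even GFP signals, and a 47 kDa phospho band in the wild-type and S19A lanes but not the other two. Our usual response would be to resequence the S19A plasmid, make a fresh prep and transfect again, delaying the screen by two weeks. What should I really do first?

We need to know what the antibody is binding in that S19A lane. Endogenous light chain runs near 20 kDa, so it cannot explain a band at 47 kDa. An unrelated phosphoprotein of that size should appear in all four lanes, as should binding to unphosphorylated fusion protein. The even GFP signals also dispose of unequal expression. So the band is very probably our fusion protein, phosphorylated.

Could the S19A tube contain wild-type plasmid? That would give this pattern, but so could a perfectly correct construct. S19A still has threonine 18, and although myosin light chain kinase prefers serine 19, threonine 18 can be phosphorylated without it. Thrombin helps by activating kinases and inhibiting myosin phosphatase. Our two positive lanes are exactly those that retain threonine 18, and an antibody raised against a doubly phosphorylated peptide need not require both phosphates. The blank T18A lane suggests that phosphoserine 19 alone is insufficient, but tells us nothing about phosphothreonine 18 alone. If that is what the antibody sees, we would spend two weeks remaking the plasmid and get the same band.

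This matters for the screen too, because an inhibitor that reduced serine 19 phosphorylation while sparing threonine 18 could look inactive.

We can separate the explanations by counting phosphates independently of this antibody. On a Phos-tag gel, stimulated wild type should show unphosphorylated, singly and doubly phosphorylated forms. A true S19A should lack the doubly phosphorylated form, and the double mutant gives us the baseline. If #3674 recognizes the singly phosphorylated S19A band, it does not need both phosphates. If S19A instead shows the full wild-type ladder, a plasmid or sample mix-up becomes the likely cause.

I think recognition of phosphothreonine 18 alone is clearly the more likely explanation, though this blot cannot prove it. We should hold off on the new prep and first spend a couple of days running the remaining lysates on Phos-tag gels, probing for GFP and with #3674. Meanwhile, we can send an aliquot of the existing S19A prep for sequencing, which adds no delay.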